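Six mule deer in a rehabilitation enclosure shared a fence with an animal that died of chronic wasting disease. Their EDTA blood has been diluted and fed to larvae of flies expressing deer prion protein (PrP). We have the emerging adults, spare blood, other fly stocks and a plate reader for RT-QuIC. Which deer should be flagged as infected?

Start from what exposure produces. Infected brain causes seeding and premature decline in these flies, but infected blood causes decline without detectable seeding. Fly RT-QuIC therefore cannot clear these deer.

Climbing loss reflects ageing, nonspecific blood effects and PrP-dependent damage. Matched uninfected blood accounts for ageing and ordinary blood effects, while same-driver non-PrP flies reveal unrelated toxicity. Run both, plus known infected blood, and regress climbing on age per vial. Flag deer whose blood significantly steepens decline only in PrP flies, with earlier deaths as support. Validation is limited, so confirm flagged animals independently.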